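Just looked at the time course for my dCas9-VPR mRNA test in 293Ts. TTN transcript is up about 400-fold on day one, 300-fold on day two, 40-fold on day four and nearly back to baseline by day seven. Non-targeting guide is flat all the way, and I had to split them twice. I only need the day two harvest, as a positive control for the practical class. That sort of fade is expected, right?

Yes, that's expected. The mRNA, guide and dCas9-VPR protein decay and are diluted as the 293Ts divide, and VPR doesn't usually leave lasting activation. With 300-fold induction and a flat non-targeting control, day two will make an excellent positive control.

Keep the same conditions, and freeze single-use aliquots of day two RNA or cDNA from both groups as a backup for the class.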